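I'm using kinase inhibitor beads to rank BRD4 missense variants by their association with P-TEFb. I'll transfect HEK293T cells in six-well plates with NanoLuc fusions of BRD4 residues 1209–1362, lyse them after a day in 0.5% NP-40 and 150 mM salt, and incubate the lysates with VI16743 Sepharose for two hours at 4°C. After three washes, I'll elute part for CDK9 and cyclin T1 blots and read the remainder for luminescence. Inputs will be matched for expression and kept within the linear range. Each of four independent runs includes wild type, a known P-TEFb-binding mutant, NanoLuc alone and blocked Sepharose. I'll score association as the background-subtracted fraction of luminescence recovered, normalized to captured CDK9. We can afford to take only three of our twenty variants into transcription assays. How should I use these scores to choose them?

Your scores should support a useful ranking, provided the luminescence reaches the beads through P-TEFb. VI16743 captures many kinases and their partners, whereas blocked Sepharose lacks both the compound and all that protein. Subtracting it therefore leaves in any BRD4 retained by another kinase or by the ligand itself. NanoLuc alone cannot expose this because it lacks the BRD4 sequence, and the blots show only that P-TEFb was captured.

Direct binding of kinase inhibitors to BRD4's bromodomains would be a serious concern with the full-length protein, but your fragment contains neither domain. Retention through other captured proteins remains possible, and your known binding mutant already tests for it, since it presents almost the same fragment to the same loaded beads. If it falls close to background, most of the wild-type signal very probably depends on the P-TEFb-binding surface. An individual variant could still become sticky, but that would tend to raise its score, making apparent gains less trustworthy than losses.

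Poor expression is unlikely to masquerade as weak binding, because you match inputs and measure the fraction recovered. The CDK9 normalization handles uneven capture, though blot noise will probably blur small differences between variants. Washing may exaggerate modest defects in complexes that dissociate quickly, and a fragment bound to inhibited CDK9 may not behave exactly like full-length BRD4 on chromatin. Those points limit how literally you can read the numbers as affinities, but the transcription assays are the right place to test their consequences.

Go ahead as designed. Within each run, place the variants on a scale from the binding mutant at zero to wild type at one. Provided those controls separate clearly and the mutant sits near background, take the three with the largest losses that recur across all four runs with comparable CDK9 and cyclin T1 capture, breaking near ties by consistency.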